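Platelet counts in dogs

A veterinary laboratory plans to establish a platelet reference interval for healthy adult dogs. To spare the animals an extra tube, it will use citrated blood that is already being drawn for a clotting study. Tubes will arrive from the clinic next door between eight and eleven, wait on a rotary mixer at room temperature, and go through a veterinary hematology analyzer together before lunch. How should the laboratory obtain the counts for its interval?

These tubes contain no EDTA, and some will turn for three hours before they are counted. In human blood on a Sysmex XN, that much gentle rotation clumps platelets and lowers citrate counts by about 30%, while EDTA counts barely change. Even a stationary citrate tube loses about 15%. A loss of about 10% appears within 15 minutes of rotation, possibly through aggregates too small to be scored on a smear. Dog blood on a veterinary analyzer may lose more or less, and any loss would pull the reference interval downward.

EDTA is the first choice unless it clumps the animal's platelets. If the study permits only citrate, proceed as follows.

1. Invert each tube at collection, stand it upright, and invert it again just before counting.
2. Count it immediately. Multiply by 1.1 for the usual nine parts of blood to one of citrate. This corrects dilution and recovers none of the clumped platelets.
3. Before allowing any batching, collect paired tubes from about ten dogs and count them at once.
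4. Put one of each pair on the mixer, leave its partner upright and still, and recount both after the longest planned wait.
5. For each tube, calculate 100 × (later count − fresh count) / fresh count. Accept a handling procedure only if its average change is within about 4.5% of zero.
6. If the mixer fails, remove it. If standing also fails, shorten the wait and check again.
7. Report any low result from an agitated tube with its handling, and repeat it on fresh, promptly counted blood. Losses in human samples vary too widely for a fixed correction, so one should not be trusted for dogs either.

The laboratory should build its interval from tubes counted as they are drawn, and permit a morning batch only after that handling has passed the paired check.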